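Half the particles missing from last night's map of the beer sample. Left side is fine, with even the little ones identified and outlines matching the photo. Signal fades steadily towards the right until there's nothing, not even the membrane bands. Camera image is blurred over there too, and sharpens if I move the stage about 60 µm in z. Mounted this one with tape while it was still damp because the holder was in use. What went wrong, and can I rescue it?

The right side is out of focus, most likely because the damp filter lifted or curled as it dried under the tape. Losing the membrane bands too points to focus rather than missing particles, so the sample should be recoverable.

Refocus on the right and take one spectrum to check that the bands return. Then note the focus height on the membrane at nine points in a 3 × 3 grid. A steady slope means tilt, perhaps from tape or grit underneath, while a hump or ripple means buckling.

Let the filter dry fully under cover and rerun it as mounted, since peeling tape can flick particles off. Use a tilt correction for a slope, or a focus map or autofocus for buckling. Without those, measure small tiles and refocus each, keeping the height variation within a few micrometres at 50×. Retake the camera image too, because blur spoils the outlines and sizes.

If it is too wrinkled for that, photograph it, cut around the tape and clamp it in the holder, then remap the whole filter because particles may move. Otherwise, keep the left side only as far as the membrane signal holds full strength, as small particles vanish first.

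Next time, dry the filter covered, wait for the holder, and check focus at the centre and edges before leaving it overnight.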